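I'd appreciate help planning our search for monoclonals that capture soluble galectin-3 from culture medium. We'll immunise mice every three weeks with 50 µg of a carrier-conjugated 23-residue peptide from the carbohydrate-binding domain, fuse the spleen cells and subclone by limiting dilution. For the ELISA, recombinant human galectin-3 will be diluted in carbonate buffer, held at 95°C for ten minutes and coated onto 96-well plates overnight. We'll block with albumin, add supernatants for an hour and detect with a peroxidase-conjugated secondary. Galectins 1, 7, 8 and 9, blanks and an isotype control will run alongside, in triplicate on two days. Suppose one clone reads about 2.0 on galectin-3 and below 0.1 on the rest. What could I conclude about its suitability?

Let's follow what the antibody sees. We immunise with a flexible 23-residue peptide, whereas in native galectin-3 that sequence belongs to a tightly folded beta-sandwich, with some side chains buried. We then screen against protein held at 95°C, well above the domain's unfolding temperature. Some may refold on cooling, but we should expect plenty of misfolded or aggregated protein on the plate.

Could the plastic also distort it? Yes, although adsorption alone often leaves useful native epitopes. Here the heating is the larger problem, because both immunisation and screening favour antibodies to unfolded sequence. Even a modest unfolded fraction could give a reading of 2.0. The negative galectins support selectivity, but tell us nothing about recognition of the folded protein.

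So we can conclude that the clone selectively binds heat-treated, coated galectin-3. It may suit Western blotting, but its ability to capture is untested, and it could well fail. Before choosing clones, we should immobilise each supernatant's antibody through anti-mouse Fc, add unheated galectin-3 in solution, and detect with a non-mouse antibody to the N-terminal region. We would then confirm by immunoprecipitation from conditioned medium. If none captures, we should immunise with the folded protein.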